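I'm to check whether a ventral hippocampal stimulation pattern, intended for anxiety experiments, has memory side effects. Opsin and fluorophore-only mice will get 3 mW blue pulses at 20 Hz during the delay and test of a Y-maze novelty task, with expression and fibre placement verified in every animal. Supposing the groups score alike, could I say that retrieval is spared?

The obvious worry is a missed target, but the histology covers that.

What bothers me more is that nobody in this design goes untreated. If the sham does what the treatment would do, subtracting one from the other leaves zero. In RNA splicing reporters, a "neutral" insert can itself suppress a splice site, so real suppressors measured against it look inactive. My neutral insert is light alone, and I could end up clearing a pattern that actually harms memory.

Delay-plus-test light can take opsin-free mice down to 50%, probably by distraction, even though they tolerate it during sampling. So I can't assume a healthy 65% baseline. I'll pilot tethered controls under both schedules and unlit, then test the final controls against chance before comparing groups. If everyone sits at chance, I'll report a failed assay, showing neither spared nor impaired retrieval, and consider rewarded T-maze alternation.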